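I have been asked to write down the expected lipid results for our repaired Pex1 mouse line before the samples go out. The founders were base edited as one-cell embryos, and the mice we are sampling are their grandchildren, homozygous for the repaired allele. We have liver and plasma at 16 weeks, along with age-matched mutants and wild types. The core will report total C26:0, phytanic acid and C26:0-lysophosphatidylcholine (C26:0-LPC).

Does C26:0-LPC need its own forecast? It would if we had treated the livers of affected mice. That small pool can stay high for months while total hepatic C26:0 recovers, perhaps through its own turnover or supply from uncorrected tissues.

But these mice inherited the repair. Every cell has had working Pex1 since conception, so there is no uncorrected tissue and no earlier buildup to clear. I will predict wild-type levels for all three markers in liver and plasma, and make the usual comparison with both control groups.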